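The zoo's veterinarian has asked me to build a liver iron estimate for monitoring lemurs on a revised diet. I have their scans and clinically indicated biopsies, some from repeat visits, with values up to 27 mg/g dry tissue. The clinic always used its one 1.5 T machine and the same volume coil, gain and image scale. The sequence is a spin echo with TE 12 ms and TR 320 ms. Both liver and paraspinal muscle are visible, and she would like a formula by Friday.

A quick liver-to-muscle calibration could make a lemur's iron appear to shift when only its muscle reading had wobbled. I would accept that cost to correct changing gain, but this clinic's gain never moved. Short TR and iron under about 34 mg/g are where division is most likely to hurt. Even at TR 1200 ms, I would expect only a small advantage.

What I need first is the average liver intensity, S, from a homogeneous central patch of roughly 10 × 10 mm that avoids vessels and artifacts. I will log the biopsy values, leave S untransformed, and fit ln(iron) = a + b × S, allowing a random effect per lemur and signal-dependent variance. Her formula is then iron = exp(a + b × S).

I cannot assume that limited experience in pigs transfers to lemurs, particularly any with fibrosis. Before Friday I will predict each animal from the others, once with S and once with liver/muscle, and switch only if the ratio lands closer to biopsy. My covering note will ask for phantom checks and explain that a new coil, gain, scaling or scanner voids the raw-signal formula.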